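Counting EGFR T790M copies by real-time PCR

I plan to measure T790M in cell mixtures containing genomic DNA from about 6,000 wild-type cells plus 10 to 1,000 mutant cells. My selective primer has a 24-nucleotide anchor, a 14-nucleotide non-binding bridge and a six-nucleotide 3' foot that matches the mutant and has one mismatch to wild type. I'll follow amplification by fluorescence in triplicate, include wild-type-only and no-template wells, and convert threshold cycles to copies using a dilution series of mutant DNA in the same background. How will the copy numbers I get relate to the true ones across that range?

Think of what your primer meets at each annealing step. Its long anchor holds it on EGFR, whether mutant or wild type, while the six-base foot repeatedly pairs and lets go. On mutant DNA the foot sometimes stays long enough to be extended. On wild type, one mismatch in so short a duplex makes that far rarer. Elsewhere in the genome, the foot has no anchor to hold it nearby. Once a molecule has been copied, its descendants contain the complement of the whole primer, including the bridge, and amplify efficiently.

The main risk is that a rare extension on wild type creates an equally good template. You have about 12,000 wild-type copies, so your lowest sample is roughly one mutant in 1,200. Discrimination of only a thousandfold would about double the signal there, whereas ten-thousandfold would add roughly one copy's worth. A short foot isolated by a bridge is designed to reach that higher selectivity or better, so I would expect the background to fall below ten copies. Your standards contain the same background, and the wild-type-only wells will show the margin directly, ideally appearing at least three cycles after the ten-copy standard.

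A mutant molecule may also wait several cycles before it is first copied. That delays the threshold cycle, but the standards experience the same delay, so it does not bias the conversion. It does add some scatter at low input, on top of sampling variation of roughly 30% at ten copies, 10% at a hundred and 3% at a thousand.

Your estimates should therefore track the true copy numbers approximately one to one from 10 to 1,000, with threshold cycle falling linearly with log input, by roughly 3.3 to 4 cycles per decade. Expect poorer precision at the bottom rather than a wild-type plateau. The plan is sound, and converting copies to cells only requires the number of T790M alleles per mutant cell.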